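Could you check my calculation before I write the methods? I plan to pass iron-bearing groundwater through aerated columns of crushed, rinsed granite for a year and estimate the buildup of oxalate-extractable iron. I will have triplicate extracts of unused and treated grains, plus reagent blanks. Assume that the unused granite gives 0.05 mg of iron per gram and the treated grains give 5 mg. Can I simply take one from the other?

Yes, you can. That calculation goes wrong when the starting rock supplies a large share of the extract and its contribution shrinks during leaching. Crushed silicates, especially glassy basalt, can yield less after many months in a column than they did when fresh, which makes the apparent amount of new material negative.

On your figures, however, the final yield is a hundred times the initial one. If the granite's original contribution stayed intact, the buildup would be 4.95 mg per gram. If it vanished entirely, the buildup would be 5 mg per gram. The gap is about 1%, too little to alter your conclusion or justify extra leached control columns.

Extract both sets of grains under identical conditions and correct each for the reagent blank. Convert to iron per gram of dry rock, subtract the unused mean from the treated mean, and carry the replicate uncertainty through. Show both yields side by side, and report the difference as a net gain in oxalate-extractable iron, as you planned.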